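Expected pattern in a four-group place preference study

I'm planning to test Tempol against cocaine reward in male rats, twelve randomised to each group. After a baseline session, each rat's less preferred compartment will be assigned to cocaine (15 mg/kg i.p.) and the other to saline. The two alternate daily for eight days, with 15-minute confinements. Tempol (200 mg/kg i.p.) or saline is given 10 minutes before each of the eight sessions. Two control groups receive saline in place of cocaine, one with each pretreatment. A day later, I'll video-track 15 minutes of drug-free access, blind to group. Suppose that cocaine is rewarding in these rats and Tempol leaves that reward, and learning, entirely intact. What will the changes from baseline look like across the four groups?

Let's first ask whether Tempol could create a preference or aversion of its own. At 200 mg/kg it could lower blood pressure or cause malaise during confinement. However, we give it four times with each compartment, at the same interval, so those associations should largely cancel. Shifting the result would take a strongly compartment-specific effect, which is unlikely and which the Tempol-only group would reveal. By testing, a day has passed, and Tempol's acute effects should be long gone.

Next, we assigned each rat's less preferred side, so regression to the mean and habituation will tend to increase time there even without cocaine. From a baseline of, say, 350 out of 900 seconds, we might roughly expect a drift of 20–80 seconds, against an additional 100–200 from cocaine. That leaves ample room below the ceiling, and the drift applies to all four groups.

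So we expect both cocaine groups to gain clearly and about equally, roughly 150–250 seconds on the assigned side, while both saline groups show similar small gains or little change. That is a cocaine effect without a Tempol effect or interaction, with reward measured as each cocaine group's gain over its matching control.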